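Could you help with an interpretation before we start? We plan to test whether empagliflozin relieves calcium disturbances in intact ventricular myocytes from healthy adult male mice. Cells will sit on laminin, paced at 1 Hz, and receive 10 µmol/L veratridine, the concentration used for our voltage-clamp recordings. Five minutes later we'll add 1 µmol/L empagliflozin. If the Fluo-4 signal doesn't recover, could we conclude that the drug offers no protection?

Your challenge was sized to give a measurable signal from a molecule, but you will apply it to a whole working cell. Wherever each cycle inherits the disturbance left by the last, a small molecular effect can grow large, and a large one can cause damage that removing the trigger no longer undoes.

That is probably what happens with veratridine. Without a clamp to hold voltage and dialyze sodium, each beat brings in extra sodium, which favors calcium loading through the exchanger. At 10 µmol/L, expect irreversible overload and hypercontracture. Even an effective drug would then fail, so your negative result would say little about protection.

Doses taken from channel measurements can be a hundredfold or more too high for these cells. About 20 nmol/L can evoke transients between stimuli within minutes. Pilot there, since it is only a thinly supported starting point, and adjust until unpaced events continue while cells survive the entire protocol.

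Then record each cell at baseline, in veratridine, with empagliflozin added, and in veratridine alone again. Superfuse each treatment for more than two minutes, and count unpaced peaks in the final 50 seconds. Look for partial relief, roughly a halving, with events returning on drug removal. Interpret a failure only at a veratridine dose where a control such as 10 µmol/L ranolazine does reduce the count.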